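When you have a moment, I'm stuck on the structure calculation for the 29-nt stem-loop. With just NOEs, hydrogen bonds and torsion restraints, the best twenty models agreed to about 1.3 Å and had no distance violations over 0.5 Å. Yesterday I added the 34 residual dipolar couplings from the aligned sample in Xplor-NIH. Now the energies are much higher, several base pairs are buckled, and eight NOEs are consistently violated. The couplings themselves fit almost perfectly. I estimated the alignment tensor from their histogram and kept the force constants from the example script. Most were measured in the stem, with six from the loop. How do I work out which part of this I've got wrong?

I'd suspect the tensor first, compounded by excessive RDC weighting. With 34 mostly helical couplings, the histogram samples too few orientations to be reliable.

- Fit stem couplings to your pre-RDC models by SVD, then refine with Da and rhombicity floating. A large shift implicates your estimate.
- Ramp the force constant from near zero, stopping when the RDC rmsd matches experimental error, typically 1 to 2 Hz. Keep weak planarity restraints.
- Omit the six loop couplings, which may be motionally averaged. If that cures it, leave them out.
- Check signs and normalisation if you've mixed CH and NH couplings.

Test each change separately, judging by NOE violations and prediction of withheld couplings. If the same NOEs still fail, recheck them for misassignment, overlap and spin diffusion.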